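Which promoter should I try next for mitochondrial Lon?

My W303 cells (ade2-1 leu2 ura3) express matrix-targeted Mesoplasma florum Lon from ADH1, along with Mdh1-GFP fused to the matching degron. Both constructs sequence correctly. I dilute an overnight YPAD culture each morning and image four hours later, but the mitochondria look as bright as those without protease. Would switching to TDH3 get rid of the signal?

Accepted answer

Change the culture before you reclone. With ade2 strains, you only see this protease remove its substrate when adenine becomes limiting and the cells slow down. Fresh YPAD prevents that, so perfectly good constructs can look dead.

Make up 0.67% yeast nitrogen base without amino acids, 2% glucose, **19 mg/L adenine**, 380 mg/L leucine, 76 mg/L of each other standard amino acid, 76 mg/L uracil and 7.6 mg/L para-aminobenzoic acid. Put a fresh colony into 5 mL in a 50 mL tube and shake at 180 rpm and 30°C. After 16–18 hours, image straight from that tube, leaving out your morning dilution.

The cells should turn red. Resist fixing this with more adenine, which would block degradation again. The pigment also makes vacuoles glow in the mCherry channel.

With a working reporter, expect most cells to lose most of their GFP relative to no-protease and no-degron strains grown alongside. The mechanism is unknown and the evidence is mainly W303 imaging, so check the dependence yourself with a parallel tube kept in high adenine.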